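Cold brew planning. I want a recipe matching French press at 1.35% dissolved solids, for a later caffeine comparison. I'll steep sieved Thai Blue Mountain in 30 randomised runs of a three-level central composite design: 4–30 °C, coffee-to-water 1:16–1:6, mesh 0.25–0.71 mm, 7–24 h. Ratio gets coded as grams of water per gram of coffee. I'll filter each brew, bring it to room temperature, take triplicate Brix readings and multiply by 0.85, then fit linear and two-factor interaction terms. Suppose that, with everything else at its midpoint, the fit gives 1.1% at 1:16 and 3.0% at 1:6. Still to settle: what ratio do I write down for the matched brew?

The fitted line falls 0.19 percentage points per extra gram of water, so 1.35% comes at 16 − 0.25/0.19, or about 14.7.

However, strength should go roughly as the reciprocal of that ratio, and my model has no curvature. Does that move the answer? The 1.1% and 3.0% are fitted values, so the line will run below the real curve at both ends and above it in the middle, crossing in between.

Assuming the usual face-centred layout, there are nine runs at each extreme and twelve at 1:11. A reciprocal curve that would produce my fitted line is roughly 0.13 + 18.2/ratio. That gives about 1.8% at 1:11 against the line's 2.05%, a noticeable miss. At 1:14.7, though, it gives about 1.37%. My target happens to sit near the crossing, and the 0.02-point difference is smaller than a typical 0.1 °Brix reading step, so the linear estimate will serve.

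With the other settings at their midpoints of 17 °C, about 0.48 mm and 15.5 h, I'll write down 1:14.7, or 68 g of coffee per kilogram of water.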